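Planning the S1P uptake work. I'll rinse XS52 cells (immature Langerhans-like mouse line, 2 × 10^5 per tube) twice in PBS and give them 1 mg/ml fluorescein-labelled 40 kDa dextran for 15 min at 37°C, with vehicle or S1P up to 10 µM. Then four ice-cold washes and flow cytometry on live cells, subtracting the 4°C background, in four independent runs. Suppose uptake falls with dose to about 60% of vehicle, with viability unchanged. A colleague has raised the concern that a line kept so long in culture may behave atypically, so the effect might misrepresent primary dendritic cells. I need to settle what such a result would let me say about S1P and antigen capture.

The dextran starts in the medium and enters cells by macropinocytosis, with a possible contribution from lectins such as the mannose receptor. Free dextran leaves in the washes, surface-bound material is largely accounted for by the 4°C subtraction, and dead cells are gated out. What remains is fluorescence from dextran internalised and retained by live cells.

Once inside, the label could be returned to the medium or dimmed, since fluorescein is quenched in acidic endosomes. S1P could therefore lower the signal without reducing entry. However, a 15-minute pulse leaves limited time for recycling or lysosomal delivery, dextran is barely degraded in that time, and cold washes arrest traffic. Quenching alone would require S1P to lower the pH of the labelled compartments by very roughly half a unit relative to vehicle, and that difference would have to survive the washes. This is possible, but less likely than reduced entry, given that S1P receptors regulate the Rac and Rho signalling that controls membrane ruffling. A pH-insensitive dextran would check it if needed.

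The colleague's concern bears on how far the finding extends. Vehicle and treated cells share the same culture history, so that history cannot create the dose response. XS52 cells also retain the immature, endocytic character being tested. Their balance of S1P receptors could differ from that of primary cells, changing the size or even the direction of the response, but nothing here indicates that it does.

The result would support saying that S1P dose-dependently reduces uptake of a model antigen by immature Langerhans-like XS52 cells, by about 40% at the most effective dose, without loss of viability. The plan is sound for that claim. It would suggest that S1P restrains antigen capture by dendritic cells, with confirmation in primary cells needed to state this generally, and mannan competition needed to help assign the uptake route.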